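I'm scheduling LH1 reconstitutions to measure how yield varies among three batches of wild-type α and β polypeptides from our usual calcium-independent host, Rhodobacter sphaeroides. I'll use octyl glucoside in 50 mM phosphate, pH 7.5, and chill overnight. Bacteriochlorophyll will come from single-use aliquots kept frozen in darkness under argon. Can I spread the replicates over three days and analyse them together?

Most people would worry about pigment oxidising between days, but your protected aliquots take care of that.

Less obviously, every replicate shares one concentrated buffer. An ingredient that abundant can depress a reaction, and repetition would only reproduce the bias. Your phosphate has an ionic strength of about 0.12 M. Half that can eliminate calcium-free assembly of marginal engineered LH1 polypeptides, which is why their calcium dependence is tested near 0.02 M.

That failure, though, involves a pair that barely assembles to begin with. Yours are wild type, which forms LH1 equally well in phosphate and low-salt Tris.

Keep your buffer and your schedule. Run all three batches each day, with the same detergent dilution and time at 4 °C. Then analyse LH1 relative to free pigment across all runs, treating day as a block.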